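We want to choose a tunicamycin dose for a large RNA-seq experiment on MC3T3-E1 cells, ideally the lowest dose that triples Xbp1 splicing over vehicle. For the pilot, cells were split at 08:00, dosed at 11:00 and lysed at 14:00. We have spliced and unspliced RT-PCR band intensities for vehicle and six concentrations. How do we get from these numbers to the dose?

Each lane gives f = S/(S + U), where S and U are spliced and unspliced intensities. Replating itself drives splicing as MC3T3-E1 cells spread, even without trypsin, peaking around 6 hours and subsiding by 24. Your vehicle therefore measures resting splicing plus that peak. Since f cannot exceed 1, fold induction cannot exceed 1/f(vehicle), so tripling may be unreachable and the chosen dose is probably too high. Subtraction assumes additivity, which saturation can break. Repeat the pilot, seeding at least 24 hours before dosing, and choose the lowest dose giving f(drug)/f(vehicle) ≥ 3.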